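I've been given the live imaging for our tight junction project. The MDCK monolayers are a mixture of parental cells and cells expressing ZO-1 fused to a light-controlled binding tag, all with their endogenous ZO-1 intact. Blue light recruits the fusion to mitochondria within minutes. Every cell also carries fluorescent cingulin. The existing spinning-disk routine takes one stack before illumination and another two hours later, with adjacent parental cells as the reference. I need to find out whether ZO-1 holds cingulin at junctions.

The gap between those stacks worries me most. Cingulin could leave and come back unseen. I can't count on endogenous ZO-1 to prevent that, because wrenching out part of a multivalent assembly may destabilize the remainder. A mild knockout phenotype wouldn't reassure me either, as those cells have had time to adjust.

I'll image from the onset of light, every minute initially and less often through the second hour. I also need a wider field, since disruption might cross junctions and shift my reference cells along with the targeted ones. I'll place an identical circle in each cell's cytoplasm, clear of borders, and plot intensity by cell row on each side of a patch. The reference goes wherever that curve flattens, and each monolayer contributes one average.

I'll fix parallel cultures early to locate total ZO-1 and check E-cadherin and actin. Dark cultures and illuminated cultures lacking the fusion will be controls.

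I'm extrapolating from Dishevelled in flies, so I'll vary the fusion's expression and confirm any release with inducible cleavage.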